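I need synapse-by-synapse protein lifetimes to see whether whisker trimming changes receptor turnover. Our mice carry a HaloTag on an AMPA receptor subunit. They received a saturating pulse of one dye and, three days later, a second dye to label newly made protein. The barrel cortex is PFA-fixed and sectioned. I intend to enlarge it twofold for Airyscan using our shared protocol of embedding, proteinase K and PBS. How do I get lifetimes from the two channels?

Your lifetimes depend on retaining the dyes, so drop the proteinase K and do not substitute hot SDS. Either can free the protein that tethers them, weakening signals and biasing lifetimes if old and new pools are lost unequally. Twofold expansion can work without softening.

Treat sections with acryloyl-X (0.033 mg/ml in PBS, 1 hour). Shake them in PBS containing acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml) for 30 minutes on ice. Gel at 37°C for an hour, trim, then wash in pure water for an hour, three times. Swelling stops near twofold, whereas PBS gives less.

Because other labs' experience is mixed, first confirm on a spare section that it doubles, stays uncracked and keeps its summed fluorescence.

After registration, segmentation and local background subtraction, use dye standards to obtain pulse and chase concentrations, P and C. Assuming steady state and exponential turnover, mean lifetime is 3 days / ln[(P + C)/P].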